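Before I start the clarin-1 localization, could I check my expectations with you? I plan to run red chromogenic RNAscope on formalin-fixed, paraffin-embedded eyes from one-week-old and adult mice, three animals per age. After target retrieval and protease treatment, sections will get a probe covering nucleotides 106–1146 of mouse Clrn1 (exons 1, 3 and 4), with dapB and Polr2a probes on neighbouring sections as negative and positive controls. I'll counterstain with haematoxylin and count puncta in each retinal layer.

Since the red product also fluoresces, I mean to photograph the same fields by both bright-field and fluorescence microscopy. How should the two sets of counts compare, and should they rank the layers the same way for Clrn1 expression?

Both images record the same Fast Red deposits, so puncta should coincide. Fluorescence usually reveals some faint dots missed in bright-field, although overexposure can merge neighbours. A wrong ranking despite good controls would therefore need a counting bias specific to one layer.

One candidate is masking. Dense haematoxylin in the nuclear layers could obscure weak Clrn1 dots while the more plentiful Polr2a signal still looked satisfactory. However, each detected transcript produces a heavily amplified deposit, normally visible through a light counterstain. Modest losses could swap nearly tied layers but are unlikely to reverse a clear enrichment. Melanin, if the mice are pigmented, is a stronger mask, but it affects the pigment epithelium and choroid rather than the neural retina.

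Another candidate is autofluorescence from outer segments, pigment epithelium or red cells. This would also appear in dapB sections imaged at the same settings, so it is unlikely to escape the controls. It is also generally distinguishable from sharp, bright puncta, and little lipofuscin is expected in young animals.

The two sets of counts should agree closely, with fluorescence equal or somewhat higher, and should rank the retinal layers the same way within each age. The plan can proceed with light haematoxylin, unsaturated exposures and identical layer boundaries for each image pair. Because both images come from one deposit, their agreement confirms the counting without independently confirming probe specificity.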